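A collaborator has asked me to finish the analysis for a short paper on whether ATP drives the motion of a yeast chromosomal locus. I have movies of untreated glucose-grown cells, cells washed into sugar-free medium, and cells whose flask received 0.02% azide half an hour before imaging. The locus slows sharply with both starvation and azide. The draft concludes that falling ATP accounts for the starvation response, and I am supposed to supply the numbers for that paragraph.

Data like these arise when the starved sample needs washing but the inhibitor can simply be pipetted into the flask. It feels like a harmless shortcut. Yet direct addition produces around twice the slowing of azide given after a wash, and it acidifies the cytosol more. The resemblance to starvation could therefore be misleading.

I need both deliveries side by side. For the washed version, I will rinse five times without sugar, resuspend in 2% glucose with 0.02% azide, and wait 30 minutes. I will include untreated, starved and washed-then-refed cells at matching medium pH, and measure luciferase ATP, calibrated pHluorin pH and volume throughout. Slowing will be 1 − K(treated)/K(untreated), with K the ensemble mean square displacement slope over ten half-second lags.

If washed, azide-treated cells match starvation's ATP but slow much less, the draft's conclusion fails. Acidification is only a likely explanation for the delivery gap, so I will test it with sorbate titrated to the measured cytosolic pH. I will test shrinkage separately with 0.4–0.8 M NaCl.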